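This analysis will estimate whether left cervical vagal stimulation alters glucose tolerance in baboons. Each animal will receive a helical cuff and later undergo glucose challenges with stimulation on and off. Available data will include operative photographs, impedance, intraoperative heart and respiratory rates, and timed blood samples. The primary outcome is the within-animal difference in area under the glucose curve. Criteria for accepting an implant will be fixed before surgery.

Implants are usually accepted on impedance, which cannot tell which nerves they enclose. In rhesus macaques, the sympathetic trunk can accompany or fuse with the vagus. Similar anatomy here would confound our outcome.

Inclusion will therefore require photographs showing the trunk outside all coils. Surgeons will trace it across the exposure under magnification and detach it, opening any shared epineurium without cutting fascicles. An unlocated trunk will count as possible fusion.

Before closure, spontaneously breathing animals under propofol will receive repeated 30-second biphasic trains (30 Hz, 100 µs per phase), ascending from 0.2 mA and bracketed by rests of at least 30 seconds. We will express responses as 100 × (rate − baseline) / baseline. Reproducible respiratory slowing greater than 20% will support vagal engagement, and bradycardia will not be required. Tachycardia will trigger inspection, reseating and retesting. Unresolved implants will be reported separately.

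These provisional criteria derive from scant rhesus evidence, so we will check them against each baboon's anatomy and current–response curves before examining glucose results. Acceptance will not establish exclusively vagal stimulation.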